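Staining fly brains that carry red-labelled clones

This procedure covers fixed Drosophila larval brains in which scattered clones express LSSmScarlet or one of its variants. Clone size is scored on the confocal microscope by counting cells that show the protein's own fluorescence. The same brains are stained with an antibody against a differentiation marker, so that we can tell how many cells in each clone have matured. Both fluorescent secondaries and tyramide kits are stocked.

1. Omit the hydrogen peroxide block. This matters most, because even 0.3% for 15 minutes at room temperature can leave these reporters completely dark, including the acid-resistant variants.
2. Wash three times for 5 minutes in PBS, then incubate for an hour in 5% normal serum with 0.3% Triton X-100. These starting conditions permeabilise tissue and reduce nonspecific binding.
3. Apply the primary, wash, and use a far-red fluorescent secondary, since it requires no peroxide.
4. If the marker demands tyramide, try it unblocked. Include a brain receiving tyramide without the peroxidase conjugate to reveal endogenous activity. Develop briefly, because the buffer contains roughly 0.0015–0.003% peroxide and no safe dose is known.
5. If that control makes blocking unavoidable, image the clones beforehand and register the stacks, as their fluorescence cannot be trusted afterwards.
6. Validate before staining a batch, since losses in fixed tissue are poorly characterised. Image the same clones before and after at matched settings, alongside a buffer-only brain. Divide final by initial background-subtracted intensity, and recount the faint cells, which disappear first.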